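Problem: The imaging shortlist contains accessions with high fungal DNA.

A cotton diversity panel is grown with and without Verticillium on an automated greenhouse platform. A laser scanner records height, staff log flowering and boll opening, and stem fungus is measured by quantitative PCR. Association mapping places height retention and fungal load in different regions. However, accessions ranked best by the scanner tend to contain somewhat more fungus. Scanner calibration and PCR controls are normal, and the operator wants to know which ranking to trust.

Two traits that each vary with development time can correlate even when their detected loci differ. If late accessions lose more height but carry less fungus, both instruments can be right.

To check, take D as days to first open boll in control plants, since infection can alter timing. Let H be mean inoculated height divided by mean control height, and C be fungal load at a matched developmental stage.

First calculate r(H,D) × r(C,D), the correlation expected through timing alone. Two correlations of −0.6, for example, would predict +0.36. Then calculate the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrap accessions for an interval. A value close to zero suggests that timing could account for the trend. It does not establish cause, and shared ancestry may also contribute in a diversity panel.

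Do not assume these signs for cotton. Support for the pattern comes mainly from plating Arabidopsis, and DNA-based relationships may be weaker. Check each season separately with shared reference accessions, and select for height retention and low fungal load as separate traits.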